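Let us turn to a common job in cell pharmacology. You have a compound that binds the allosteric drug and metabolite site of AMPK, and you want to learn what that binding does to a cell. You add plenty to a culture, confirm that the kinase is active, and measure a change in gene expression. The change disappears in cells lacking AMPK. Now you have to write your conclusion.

One compound can activate AMPK by two routes. It can bind the enzyme, and at high concentrations it may also compromise mitochondria, driving AMP upward. Your knockout abolishes both, so you cannot yet credit the change to binding.

What helps most is using less drug. Cover roughly 0.1 to 10 µM under your real culture conditions and timing, with phenformin as an example of energy stress. Measure phosphorylation of two substrates, ACC and raptor, and of Thr172 on AMPK itself. Then repeat your experiment at the lowest dose where the substrates respond strongly and Thr172 hardly moves.

For MK-8722, think of about 1 µM or less. By a few micromolar, AMP can contribute substantially, and by ten, respiration can suffer. Those figures have a narrow evidence base, and other activators have different windows.

Take rising Thr172 as your cue to investigate, for instance by measuring oxygen consumption. It cannot establish stress by itself, since drug binding can also slow removal of that phosphate.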